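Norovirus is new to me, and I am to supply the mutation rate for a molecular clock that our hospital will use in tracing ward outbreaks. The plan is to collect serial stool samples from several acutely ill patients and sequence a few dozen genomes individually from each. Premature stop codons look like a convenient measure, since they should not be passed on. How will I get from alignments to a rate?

I need to test whether each stop really is new. In acute hepatitis C, one stop can appear in several genomes across dates, probably from a single mutation. I don't know that norovirus does this, but if it does, counting copies would speed up my clock.

I will record position, patient, date and adjacent bases for every stop, then search for editing signatures. In HIV-1 cellular DNA, APOBEC3 makes matching stops independently, and collapsing those can cost over half the total. Any edited sites here will get a separate rate.

For other repeats, chance predicts a copy number equal to genomes sequenced times that substitution's usual rate. A repeat well beyond that, found in just one patient, becomes one event, particularly if it lasts between samples. The rest I will examine separately. Neither they nor edited sites get merged without signs of common ancestry.

I will divide events by the stop-creating opportunities sequenced at retained sites. Since I am borrowing a working rule from another virus, I will hand over both merged and unmerged rates and run the clock with each.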